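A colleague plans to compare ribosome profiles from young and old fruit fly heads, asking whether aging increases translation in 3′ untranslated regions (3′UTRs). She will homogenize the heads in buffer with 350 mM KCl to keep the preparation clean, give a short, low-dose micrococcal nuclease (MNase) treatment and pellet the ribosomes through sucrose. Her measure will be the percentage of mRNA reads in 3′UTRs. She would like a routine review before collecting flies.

The pairing of 350 mM KCl with light MNase digestion stands out. In human U2OS cells, it gives more 3′UTR reads than 100 mM does, up to a quarter of mRNA reads, and heavier digestion reduces them. Such reads are also abundant at high salt in fly Kc167 cells. Her cleanup could thus enlarge the very signal she hopes to interpret. Heads are a different material, and laboratories report differing results, so she needs her own test.

She should divide pooled heads before lysis and prepare duplicates three ways: 100 U MNase for 40 minutes at room temperature at each salt level, and 600 U for 2.5 hours at 350 mM. Samples should stay under 1 ml, with identical ribosome isolation. A drop larger than the difference between duplicates identifies a variable she can control. If nothing shifts, she should try another dose range, and keep her protocol if the shares still match.

Counts alone will not demonstrate translation. I recommend keeping MNase, since RNase I suits fly ribosomes poorly, and defaulting to lower salt, with salt, detergent and digestion matched across ages.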